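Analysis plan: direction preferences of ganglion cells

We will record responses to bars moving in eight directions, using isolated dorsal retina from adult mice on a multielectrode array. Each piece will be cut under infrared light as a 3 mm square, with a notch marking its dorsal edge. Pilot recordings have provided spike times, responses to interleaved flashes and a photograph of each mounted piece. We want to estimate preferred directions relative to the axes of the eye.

The usual first step is to align each photograph by its notch and calculate tuning from all well-isolated, responsive cells. We will do exactly that.

The outline would be a concern in chick retina, and plausibly in other birds. There, corners and small injuries tend to start spreading depression, a travelling depolarisation that can suppress responses throughout a piece. Such tissue calls for a rounded cut from an area that has never folded, with orientation kept in a sketch. Our retinas come from mice, which do not normally need that precaution. The square and its notch therefore stay.

We will sort spikes, reject units with frequent refractory-period violations, and check flash responses for drift as usual. For each cell, we will represent each direction as a vector whose length is the mean spike count, then sum the eight vectors. The angle of the sum gives the preferred direction, and its length divided by the summed counts gives the selectivity. Finally, we will convert angles to retinal coordinates using the notch.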